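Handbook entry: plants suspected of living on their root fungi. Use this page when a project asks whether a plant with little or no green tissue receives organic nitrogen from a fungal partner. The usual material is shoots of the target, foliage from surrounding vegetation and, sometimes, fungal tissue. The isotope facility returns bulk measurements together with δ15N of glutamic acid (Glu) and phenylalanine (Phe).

1. Do not judge the plant by Glu minus Phe. Its Phe can exceed the fungus's by about 10–20‰ while Glu barely shifts, so the difference mimics autotrophy.
2. Collect young, fungus-free shoots and several autotrophs in replicate 2 × 2 m plots, because age and location affect δ15N.
3. Subtract the plot's autotroph mean from the target for each amino acid separately, so that the enrichments cannot cancel.
4. Subtract the fungal values likewise. Pure tissue is best, and heavily colonised roots are a rough substitute. Failing both, use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, which adds no independent evidence.
5. Infer support when both amino acids clearly exceed the autotrophs' spread and Phe gains more than Glu over the fungus.
6. Cross-check, because the evidence behind this pattern is thin, especially for green plants. Consult bulk δ13C, δ15N and nitrogen concentration, and confirm that measured fungi score about 2–3 on (Glu − Phe + 8.4)/7.6 + 1. Only tracers prove transfer, and enrichment measures neither carbon gain nor dependence.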